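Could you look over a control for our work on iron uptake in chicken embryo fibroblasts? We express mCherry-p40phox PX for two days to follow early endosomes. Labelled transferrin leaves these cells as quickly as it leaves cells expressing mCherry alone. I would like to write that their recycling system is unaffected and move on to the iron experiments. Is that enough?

A release curve records transferrin leaving by any route, apparently including direct return from early endosomes. Expressed PX can sequester PI3P, mimicking Vps34 inhibition and dispersing the pericentriolar Rab11a compartment without changing that curve. Dim cells can be affected too.

Load transferrin for 45 minutes, stain Rab11a and γ-tubulin, and collect confocal stacks. Compare centrosomal Rab11a and transferrin with untransfected, mCherry-only and non-binding R57Q controls. If only PX cells lose the cluster, your marker has altered recycling. The probe evidence comes from mouse fibroblasts, so chicken cells need this check.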